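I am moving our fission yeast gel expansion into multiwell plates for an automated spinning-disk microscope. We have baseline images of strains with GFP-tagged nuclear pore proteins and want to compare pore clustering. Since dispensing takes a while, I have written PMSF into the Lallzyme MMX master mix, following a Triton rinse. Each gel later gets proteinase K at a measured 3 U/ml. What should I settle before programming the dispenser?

Take PMSF out of the master mix. Your mild digestion probably needs the extra protein cleavage that Lallzyme contributes, in plates just as in tubes. Without it, nuclei may stay compact or stretch irregularly, which software could score as clustering. Delete the Triton rinse too, and dispense gel solution containing 0.05% fresh glutathione. Those two changes safeguard GFP while allowing homogenization. The explanation is still an inference from sparse evidence, so run pilot wells with and without inhibitor, looking for fivefold gains in cell width and nuclear diameter.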